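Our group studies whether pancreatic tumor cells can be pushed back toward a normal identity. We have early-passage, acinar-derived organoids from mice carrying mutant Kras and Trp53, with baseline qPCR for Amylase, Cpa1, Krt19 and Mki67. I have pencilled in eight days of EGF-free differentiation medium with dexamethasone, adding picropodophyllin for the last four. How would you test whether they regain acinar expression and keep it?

Move picropodophyllin to the beginning and stop both drugs on day 4. In acinar-derived organoids they act as starting signals, whereas late exposure limits enzyme induction. Your calendar could make you blame the mutations for a weak response caused by timing.

Give 0.2 µM picropodophyllin with 10 µM dexamethasone at the outset and again on day 2. Change fully to medium free of both on day 4, renewing it on day 6. Include sister wells given neither drug and others given both throughout, plus wild-type organoids at a matching passage.

Take RNA on days 0, 4 and 8, and base your conclusion on Amylase and Cpa1. Reduced Mki67 and Krt19 are tempting endpoints in tumor work, but they can accompany poor maturation.

Expect any recovery in this genotype to be partial and transient. Add a day 6 sample to help catch a brief peak, and later samples, perhaps on days 12 and 16, to follow its loss. The ideal exposure length is unsettled, so verify the schedule in independently derived lines.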